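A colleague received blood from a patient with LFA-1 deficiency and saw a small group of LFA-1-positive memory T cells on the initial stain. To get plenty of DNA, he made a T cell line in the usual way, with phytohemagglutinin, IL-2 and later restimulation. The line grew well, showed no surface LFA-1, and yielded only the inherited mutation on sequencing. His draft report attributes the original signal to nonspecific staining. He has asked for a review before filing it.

The conclusion should be withdrawn, because a negative line is also what we would expect if the original cells were true revertants. In this disease, rare revertant memory T cells can fail to proliferate with phytohemagglutinin or CD3/CD28. Deficient cells multiply normally, so the culture looks healthy while the cells of interest are diluted away.

For a starting T cell fraction f, the fraction left is fR / (fR + (1 − f)D), with R and D the net fold expansions of revertant and deficient cells. A 1% population that merely survives while the rest expand 100-fold ends at about 0.01%. Routine staining and bulk sequencing would miss it.

The question needs to be reopened with fresh blood or cells frozen before stimulation.

First, repeat the stain with background controls, separating naive from memory cells. Include CD4, CD8 and γδ markers, as the lineage involved differs among patients.

Second, sort positive and negative cells and sequence them without any culture. This is the decisive test. Look for compensatory changes that restore the reading frame as well as exact repair.

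Third, save uncultured cells for functional assays that work with small numbers. Purifying the positives removes their competitors, but it should not be expected to make them divide.

Fourth, if a positive line is still wanted, begin with a small division-dye assay. Gate positives and negatives separately, compare equivalent memory subsets alongside a healthy donor, and estimate R and D from cell counts. This matters because the growth defect has been described in few patients, and its cause is unproven.

Fifth, restain the existing line with enough events to distinguish a trace population from background. If it remains negative, keep it as deficient material. Correcting its mutation would provide expandable positive cells from the same patient.

For now, the report should say that LFA-1 was undetectable after expansion and that mosaicism has not been excluded.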